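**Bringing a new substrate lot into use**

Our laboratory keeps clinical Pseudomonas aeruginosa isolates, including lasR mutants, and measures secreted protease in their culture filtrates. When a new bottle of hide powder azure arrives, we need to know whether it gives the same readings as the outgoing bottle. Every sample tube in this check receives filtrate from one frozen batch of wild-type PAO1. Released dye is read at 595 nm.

Hide powder causes trouble when it is used to sort strains into intact and deficient groups, because some lasR mutants still digest it well. Such calls need casein and elastin. Here the enzyme mixture is identical throughout and only the bottle changes, so the ordinary hide assay is the right test.

1. Thaw and pool enough aliquots for the whole run, so that storage history cannot mimic a lot difference.
2. Prepare one twofold dilution series for both lots, because saturated readings could conceal a difference.
3. Weigh equal portions of each powder in triplicate for every dilution, since weighing insoluble material adds scatter.
4. Include sterile medium blanks for each lot, because bottles may differ in loose dye.
5. Shake all tubes together at 37°C for the same time, so that digestion conditions match.
6. Centrifuge before reading A595, because suspended particles scatter light.
7. Subtract the blanks and divide the new lot's slope by the old lot's slope over the linear range. Accept the bottle if this ratio differs from one by no more than normal assay variation.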